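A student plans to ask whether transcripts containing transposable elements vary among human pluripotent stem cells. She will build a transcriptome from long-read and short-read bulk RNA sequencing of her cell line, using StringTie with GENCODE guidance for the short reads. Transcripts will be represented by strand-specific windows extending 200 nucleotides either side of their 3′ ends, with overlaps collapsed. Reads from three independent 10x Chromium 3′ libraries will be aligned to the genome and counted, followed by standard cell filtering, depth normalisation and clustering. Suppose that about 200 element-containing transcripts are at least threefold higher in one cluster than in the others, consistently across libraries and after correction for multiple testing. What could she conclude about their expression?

Chromium 3′ libraries are primed at the poly(A) tail, so reads concentrate within a few hundred nucleotides of transcript ends. Counting in windows there measures the abundance of transcripts using each end. A misplaced window would lose reads, but long reads generally locate polyadenylated ends well, and a 400-nucleotide window tolerates modest errors. More importantly, the same window is applied to every cell. If it captures only half of a transcript's reads, it does so in each cluster, and the ratio is preserved. Badly placed windows would mainly cause transcripts to be missed through low counts, and would not plausibly create 200 reproducible threefold differences.

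She can conclude that these element-containing transcripts are expressed heterogeneously in her line, with about 200 enriched at least threefold in one subpopulation. Agreement across three independent libraries argues against a preparation artefact, and correction for multiple testing supports the size of the list. Where several transcripts share a collapsed window, the result applies to that group. The cluster's marker genes will help her identify the cell state involved.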